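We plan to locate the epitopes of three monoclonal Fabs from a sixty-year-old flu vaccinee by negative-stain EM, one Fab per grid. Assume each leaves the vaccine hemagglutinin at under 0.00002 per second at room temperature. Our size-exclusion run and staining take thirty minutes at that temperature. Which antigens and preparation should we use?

Best answer: Competition between Fabs won't matter, since you're imaging them individually. You do need binding to endure a separation, and separations can erase fleeting associations. That is probably why some recalled Fabs vanish on vaccine antigen but appear on older strains, and why polyclonal surveys should map pre- and post-vaccination samples on both.

Such loss requires appreciable dissociation within the handling time. For your Fabs, the surviving fraction is at least exp(−0.00002 × 1,800), or about 96%, whichever strain first primed them. Use the vaccine hemagglutinin alone. Incubate it with a molar excess of each Fab, purify by size exclusion as usual, and stain the complex peak at about 20 µg/mL.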